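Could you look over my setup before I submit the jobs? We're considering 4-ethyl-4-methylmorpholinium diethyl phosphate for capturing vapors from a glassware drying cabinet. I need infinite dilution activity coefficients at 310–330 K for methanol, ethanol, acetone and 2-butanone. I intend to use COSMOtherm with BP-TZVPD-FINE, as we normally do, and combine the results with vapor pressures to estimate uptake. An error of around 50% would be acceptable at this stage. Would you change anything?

Your setup suits the job. The choice of level becomes a problem in this liquid when you need absolute values for hydrocarbons. FINE predicts C7–C10 alkanes about an order of magnitude too high, and cycloalkanes and alkenes some four to six times too high. For those, the much cheaper BP-SVP-AM1 is nearest, despite falling short of the true values.

Your four vapors are all small alcohols or small ketones. For these, FINE is the best choice, with typical errors under about 30%, which is inside your allowance. Moving to the cheaper level would cost you accuracy.

Generate the four solutes and both ions at the FINE level and use the matching parametrization. If the cation and anion are entered as separate components, halve the coefficients to put them on an ion-pair basis, unless the software has already converted them. Results do differ between labs, so glance at a measured alcohol and ketone value alongside your output as a routine check. Submit the FINE jobs as planned and use them for your uptake estimates.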